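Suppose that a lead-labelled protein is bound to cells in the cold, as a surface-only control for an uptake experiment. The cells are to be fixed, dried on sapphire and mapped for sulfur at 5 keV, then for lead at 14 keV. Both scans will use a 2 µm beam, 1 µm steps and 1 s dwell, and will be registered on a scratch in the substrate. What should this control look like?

Begin by noting that the overlay joins two moments in the specimen's history, and that the first observation is itself part of that history. Radiation that produces a signal also deposits energy. If the material deforms in response, later features are plotted against a shape that no longer exists.

Ideally, the lead would extend right to the sulfur edge. Under these conditions, however, fixed and dried cells can shrink during the 5 keV scan. Dose is the probable explanation, being roughly ten times that at 15 keV for equal fluence. The label would then end inside the outline, suggesting that the cold had failed to stop uptake. The scratch corrects only for movement of the substrate. Shrinkage has no established size and is not found in every laboratory, so it should be checked by mapping a spare cell twice.

The sound procedure is to record the high-energy label map first and the low-energy outline last. Photograph the cell, map it at 14 keV with full spectra, and then map it at 5 keV using the shortest dwell that gives a clear outline on spares. Photograph it again and compare dimensions. After registration, compare the sulfur edge with a native element, such as zinc, from the first scan. A discrepancy greater than about one beam width calls for a lower dose, or for an outline taken from the first scan or the initial photograph.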